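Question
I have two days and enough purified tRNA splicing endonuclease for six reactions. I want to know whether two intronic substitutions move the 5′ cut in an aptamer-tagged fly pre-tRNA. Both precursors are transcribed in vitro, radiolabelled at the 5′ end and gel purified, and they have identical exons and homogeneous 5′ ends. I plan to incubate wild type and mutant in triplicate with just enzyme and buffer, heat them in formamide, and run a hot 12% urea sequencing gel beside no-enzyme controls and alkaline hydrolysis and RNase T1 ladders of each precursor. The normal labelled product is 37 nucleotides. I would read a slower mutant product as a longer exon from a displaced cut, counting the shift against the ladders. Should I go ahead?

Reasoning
Slower migration means a longer exon only if nothing else is retarding the fragment, so let's go through what else could. The aptamer is the first suspect, because a stable fold can survive urea. But you are heating in formamide and running the gel hot. More decisively, the exons are identical, so cuts at the same position would release the same labelled molecule from both precursors, and it would migrate identically however it folded.

End chemistry comes next. I know this enzyme leaves a 2′,3′-cyclic phosphate on the 5′ exon. Alkali and T1 leave cyclic or opened phosphates, so these are suitable ladders, and any small offset would also show in the wild-type product. A contaminating phosphatase could slow a band, but it would meet the same exon in both reactions. Could a copurifying ligase or polymerase lengthen it? With purified enzyme and no added nucleotides, that is unlikely, especially for the mutant alone.

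In vitro transcription gives ragged 3′ ends, but those leave with the unlabelled portion, and your 5′ ends are homogeneous. Heat and metal ions can nick RNA, possibly at a site the substitutions create, but the no-enzyme lanes would show that.

The substitutions might instead block the 5′ cut and leave the 3′ cut intact. That would give a slower labelled band, but it would contain the exon plus the entire intron, which your ladders would readily distinguish from a shift of a few nucleotides. If a displaced cut adds mutant bases to the exon, their effect on mobility is covered by the ladder made from that same precursor.

As for resources, a 12% sequencing gel comfortably resolves single nucleotides around 37, and the controls and ladders consume no endonuclease. Triplicates of both substrates fit your six reactions.

I'm confident that the design can answer your question. Go ahead as planned, and count each product against its own ladders.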